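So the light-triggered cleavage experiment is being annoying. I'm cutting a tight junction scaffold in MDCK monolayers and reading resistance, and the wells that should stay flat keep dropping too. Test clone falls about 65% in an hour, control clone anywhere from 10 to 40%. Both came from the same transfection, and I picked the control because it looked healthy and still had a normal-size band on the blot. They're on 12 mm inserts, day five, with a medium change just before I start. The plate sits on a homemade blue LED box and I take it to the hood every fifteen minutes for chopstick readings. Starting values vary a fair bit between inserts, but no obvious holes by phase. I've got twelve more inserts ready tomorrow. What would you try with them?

I'd use them to separate handling, light and the control clone itself. A drop that wanders between 10 and 40% most likely comes from the fresh medium and trips to the hood, since resistance is sensitive to temperature, pH and electrode position. Next is LED heating or phototoxicity. But your control may also be getting cut: it came from the same transfection, and a normal-size band doesn't exclude a cleavable copy alongside it. Cutting copies already built into junctions could weaken them even with normal protein present. That doesn't happen with every protein, so check it with the dark inserts and blot below.

Run three control inserts lit and three dark, and the same for the test clone. Keep the dark ones on a separate, shielded plate off the box, with identical trips and readings. If any of the twelve are parental MDCK, include them in both conditions.

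Change the medium tonight and skip tomorrow's change. Read on a 37°C plate beside the incubator under dim red light, with the electrode prewarmed in medium and held at a fixed depth. Wait for three baseline readings within about 5 to 10% before illuminating. Tonight, also run the box for an hour under a dummy plate and measure the medium temperature. If it rises more than about a degree, add a spacer and fan or pulse the light. Avoid adding HEPES, which can generate peroxide with riboflavin under blue light.

If the dark controls fall, it's handling, so read only at baseline and 60 minutes. If the dark test inserts fall but dark controls hold, suspect stray light. If controls fall only when lit, it's either the box or real cleavage. To separate those, lyse the filters straight after the last reading and blot with an antibody that can see a fragment. Cleavage makes that clone a partial-loss group and means you need a new control, ideally a non-cleavable version, with parental cells meanwhile. No cleavage means reducing the light dose or trying riboflavin-free medium.

Subtract a blank and normalise each insert to its own baseline, spreading high and low starters across groups. With low-resistance MDCK II, a few ohms of drift can look dramatic, so borrow a cup electrode or confirm with fluorescent dextran flux if the noise persists.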